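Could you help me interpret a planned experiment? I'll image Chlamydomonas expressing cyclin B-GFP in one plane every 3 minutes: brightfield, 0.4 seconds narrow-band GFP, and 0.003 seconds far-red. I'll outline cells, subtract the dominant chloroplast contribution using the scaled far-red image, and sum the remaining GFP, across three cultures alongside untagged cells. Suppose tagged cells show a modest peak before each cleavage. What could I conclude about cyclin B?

Let's start with what the camera counts. The green channel contains GFP plus cellular autofluorescence, mostly from the chloroplast, while the very short far-red exposure reports essentially only chlorophyll. Subtracting a scaled copy works as long as the green background keeps a reasonably steady ratio to the far-red signal.

Now we imagine that cyclin B doesn't oscillate at all. Could we still get a peak? The chloroplast rearranges before cleavage, and chlorophyll fluorescence varies with photosynthetic state, so the subtraction could leave a residual timed to division. Because the background is large, a small scaling error could rival a modest peak. But untagged cells undergo the same changes, so, processed identically and aligned on cleavage, they would show that peak too. The design already measures this error. We can also inspect the residual images, where real signal should form a compact nuclear spot instead of tracing the chloroplast.

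Next, we have only one plane, and the nucleus moves around division. A constant amount of GFP could brighten as it comes into focus, which untagged cells wouldn't reveal. However, summing over the whole outline recovers much of the defocused light in a widefield image. Movement could alter peak heights, but it is unlikely to produce the same rise and fall before every cleavage in differently oriented cells.

So, provided the untagged traces lack a matching peak, we can conclude that cyclin B-GFP accumulates before each cleavage and falls between successive peaks, as expected if it is made and destroyed in every division cycle. Bleaching would not give that repeated, division-locked pattern. We can time the fall to about one three-minute frame, while GFP maturation may delay and blunt the rise, so a modest peak needn't mean a modest change in protein. Identifying the destruction machinery, or showing that cyclin B is required, would take a perturbation.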